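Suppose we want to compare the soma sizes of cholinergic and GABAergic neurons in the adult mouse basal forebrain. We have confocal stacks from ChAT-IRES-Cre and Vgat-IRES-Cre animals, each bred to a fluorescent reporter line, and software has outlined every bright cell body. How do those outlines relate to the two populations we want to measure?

Recombination is permanent, so outlined cells comprise current plus former Cre expressers. Cre-dependent AAV given to adults omits the second group. Switching therefore helps when that group contains other cell types. With ChAT-Cre it seldom does here, so both routes label almost exclusively cholinergic neurons. A Vgat cross can include most cholinergic neurons, so use virus: inject about 30 nl and wait four weeks before imaging or patching. Because laboratories and animals differ, immunostain either cholinergic preparation and require ChAT-positive labeled cells divided by all labeled cells to reach 0.95.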